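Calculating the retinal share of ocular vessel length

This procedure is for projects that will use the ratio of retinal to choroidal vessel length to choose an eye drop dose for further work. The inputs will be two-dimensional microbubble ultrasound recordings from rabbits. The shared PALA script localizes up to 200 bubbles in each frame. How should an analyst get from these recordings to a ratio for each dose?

1. Inspect both layers before calculating anything. This cap can erase the retina even when it exceeds the expected bubble count, making the ratio meaningless.
2. If the retina is missing, rerun those frames with only the cap removed. Coherent vessels above the vitreous background identify a processing loss.
3. Take no lengths from that rerun, because uncapped PALA adds too many false localizations.
4. Adopt a complete eye pipeline that separates both layers with low background. Its benefit belongs to the whole package, so copy it unchanged and calculate every dose's ratio from its maps.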